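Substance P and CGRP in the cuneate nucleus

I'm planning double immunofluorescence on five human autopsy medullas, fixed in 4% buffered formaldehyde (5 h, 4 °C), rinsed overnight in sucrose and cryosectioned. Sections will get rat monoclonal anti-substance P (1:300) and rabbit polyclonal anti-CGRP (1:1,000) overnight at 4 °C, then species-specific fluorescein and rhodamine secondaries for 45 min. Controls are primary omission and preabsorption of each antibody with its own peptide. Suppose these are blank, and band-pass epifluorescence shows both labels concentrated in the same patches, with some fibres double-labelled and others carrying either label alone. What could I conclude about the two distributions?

Your microscope records any light passing each filter set, so consider what could appear in both channels without both peptides being present. In human medulla the obvious candidate is lipofuscin, along with some fixative-induced fluorescence. To explain your patches, however, it would have to be just as visible in the omission and preabsorption sections. Those are blank, and lipofuscin forms granules, mostly in cell bodies, which look unlike varicose fibres.

Bleed-through or antibody cross-reaction could also copy one label into the other channel. If that were responsible, essentially every fibre bright for the source label would carry a proportional second signal. Fibres with only substance P and others with only CGRP argue strongly against this in both directions, provided they include reasonably bright ones.

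Finally, epifluorescence collects light through the section's depth, so separate fibres can appear superimposed. If no fibre contained both peptides, you would see overlap at crossings and in dense tangles, with the colours parting as you followed or refocused them. That could account for some double labelling within the patches, but is unlikely to produce matching strings of varicosities along an isolated fibre.

You could conclude that substance P-like and CGRP-like immunoreactivities are concentrated in the same patches of the cuneate nucleus and partly coexist, with some fibres containing both and others having detectable amounts of only one. Base the coexistence claim on individually traceable fibres. The pattern is compatible with a contribution from peptidergic primary afferents, although staining alone does not establish the fibres' origin, shared vesicles or co-release.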